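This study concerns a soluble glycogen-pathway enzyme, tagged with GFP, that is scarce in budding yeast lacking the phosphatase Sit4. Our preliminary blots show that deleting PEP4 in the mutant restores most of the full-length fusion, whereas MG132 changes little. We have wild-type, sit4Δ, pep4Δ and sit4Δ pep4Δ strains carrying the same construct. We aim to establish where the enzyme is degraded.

We will base our conclusion mainly on where the recovered enzyme accumulates. Removing Pep4 may alter amino acid pools and TORC1 signaling, switching off a degradation signal, so even complete rescue could occur without vacuolar entry. This mechanism is untested and its frequency is unknown.

1. We will image all four strains with the vacuolar stain CMAC and quantify vacuolar and cytoplasmic GFP separately. A direct substrate should build up inside the vacuoles of the double mutant.

2. We will seek evidence of delivery in sit4Δ cells that retain Pep4. Because GFP resists vacuolar proteases, delivery should leave luminal fluorescence and a band near 27 kDa. The fraction free GFP / (free GFP + full-length fusion) should exceed the wild-type value in sit4Δ and fall in the double mutant. Mup1-GFP cells given methionine will be the positive control.

3. We will compare the fusion's mobility across strains, with and without phosphatase treatment of the extracts. Reduced phosphorylation after PEP4 deletion would suggest an effect upstream of degradation.

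4. We will plot single-cell fluorescence for independent cultures, since blots can conceal rescue confined to a subpopulation.

5. We will verify that MG132 stabilizes a known proteasome substrate and run a cycloheximide chase in the double mutant. Continued decay would suggest another route, which we will test by adding MG132 to that strain. We will also compare untreated levels, because cycloheximide activates TORC1.

We will claim vacuolar degradation if rescue is accompanied by vacuolar accumulation and Pep4-dependent GFP release. If the recovered enzyme is cytoplasmic, we will report that its loss depends on vacuolar protease function, possibly indirectly, and that the site is unresolved. Any interim report based on abundance alone will state that both vacuolar degradation and an indirect effect on stability remain possible.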